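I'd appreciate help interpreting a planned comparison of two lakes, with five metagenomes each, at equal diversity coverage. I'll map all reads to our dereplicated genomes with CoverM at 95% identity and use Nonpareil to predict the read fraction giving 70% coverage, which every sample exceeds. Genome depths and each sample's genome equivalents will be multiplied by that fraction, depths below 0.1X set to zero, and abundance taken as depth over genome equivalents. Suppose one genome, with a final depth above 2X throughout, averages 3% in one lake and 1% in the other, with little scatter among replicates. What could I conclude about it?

Mapped depth and genome equivalents both scale in proportion to read number, so your Nonpareil fraction cancels in their ratio. It affects abundance only by deciding which genomes fall below 0.1X. Actually subsampling and remapping would give the same expected ratio with extra noise, which could change detection near that cutoff, but your genome is more than twentyfold above it.

You can conclude that this population, defined at roughly species level by 95% identity, has about three times the relative abundance in the first lake's samples, making up around 3% of microbial genomes versus 1%. The tight replicates support a consistent difference. Comparing cells per litre would also require total cell counts.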